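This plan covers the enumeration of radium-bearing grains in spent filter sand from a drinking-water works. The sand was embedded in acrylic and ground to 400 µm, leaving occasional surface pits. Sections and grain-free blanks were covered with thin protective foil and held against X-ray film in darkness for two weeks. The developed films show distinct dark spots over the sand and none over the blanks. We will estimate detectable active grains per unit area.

Pits in sections this thick would be a concern in a high-voltage gas detector, where trapped air can generate false spots and each signal needs checking over time. Our exposures used film, with no voltage applied, so that mechanism is absent and we will count conventionally. We will scan all films at identical settings, set one optical density threshold above the fog measured over the blanks, and count separate spots within each section's outline. Counts will be divided by section area and reported with the exposure time, noting that weak or buried grains may go undetected.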